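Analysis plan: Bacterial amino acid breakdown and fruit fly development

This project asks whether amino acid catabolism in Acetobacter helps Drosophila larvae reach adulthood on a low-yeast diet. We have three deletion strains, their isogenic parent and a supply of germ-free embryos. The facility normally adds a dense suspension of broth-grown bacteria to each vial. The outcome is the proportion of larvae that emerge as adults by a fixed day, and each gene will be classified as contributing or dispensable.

The primary comparison will use a small inoculum. A dense suspension may itself feed the larvae, concealing a metabolic defect however many vials we score. Sparse cells must multiply on the fly food using their own pathways. This reasoning comes from limited mosquito evidence and its mechanism is inferred, so we will test it by running the customary dose concurrently.

A pilot will start about 100,000-fold below that dose and titrate upwards to the lowest one at which the parent reliably supports development. Every independent replicate will include all strains at both doses, with washed cells, plated inocula, equal food and uninoculated vials.

We will fit `adult ~ strain * dose + (1 | replicate) + (1 | vial)` with binomial errors, applying Holm's correction to mutant-versus-parent contrasts within each dose.

A low-dose deficit will suggest a metabolic contribution only if viable counts in food and larvae match the parent's, and it will require complementation. Recovery at the customary dose will indicate masking. We will classify a gene as dispensable, for this dose and diet, only if its low-dose interval excludes a prespecified meaningful loss.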